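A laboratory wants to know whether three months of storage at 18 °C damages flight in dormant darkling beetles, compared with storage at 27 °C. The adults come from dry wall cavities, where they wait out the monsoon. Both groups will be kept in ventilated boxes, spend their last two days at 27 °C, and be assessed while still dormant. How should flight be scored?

The obvious worry is that cool beetles will be sluggish, but both groups have two days to reach the same temperature.

The harder problem is that the comparison depends on a response which resting subjects may have no cause to give. When a necessary signal is missing, damaged and undamaged groups can look alike. In vessel networks grown from stem cells, a compound that wipes out vessels in the presence of added growth factors can spare them in plain medium, so a screen in that medium alone can miss it.

Storage is our compound, and the signal is probably an incentive to escape. The familiar test, throwing beetles into the air, may draw nothing from dormant darkling beetles that can fly. Both groups could score zero, and we might decide that storage makes no difference, or that both regimes destroy flight.

These beetles still flee wetness during dormancy, so build the test on that. Put an earthen tile in the middle of a plastic tray and pour in water until half the tile is covered. Beetles on its damp top then have a reason to go and no dry path. Confirm in a pilot that dormant beetles take off, and set a cutoff well beyond the slowest. Test both storage groups singly, at the same water level and time of day, noting swimmers separately. Compare the proportions that fly off, and report them as takeoff ability, since endurance is not measured.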